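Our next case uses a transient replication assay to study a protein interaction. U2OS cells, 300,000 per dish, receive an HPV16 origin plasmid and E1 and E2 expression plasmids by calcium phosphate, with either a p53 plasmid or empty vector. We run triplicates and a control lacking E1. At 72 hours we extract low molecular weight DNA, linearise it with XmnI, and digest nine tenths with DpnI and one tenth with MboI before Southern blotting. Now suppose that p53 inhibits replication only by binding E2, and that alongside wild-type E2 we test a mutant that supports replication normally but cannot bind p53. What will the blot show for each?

Input plasmid carries bacterial Dam methylation, so DpnI fragments it while sparing DNA replicated in U2OS cells. MboI does the reverse. After XmnI linearisation, the full-length band in the DpnI lane therefore measures replication, and that in the MboI lane measures input.

One concern is that p53 with E2 can trigger apoptosis, removing transfected cells and mimicking inhibition. To produce a several-fold fall, however, it would have to eliminate most of those cells. U2OS cells already contain functional p53 and often respond to more by arresting, so modest losses are likelier. Extensive death would show as detachment and probably a weaker input band, although residual precipitate makes that band an imperfect viability measure. General effects of p53 on the cell cycle or on E1 and E2 expression are excluded as causes of inhibition by the premise.

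With wild-type E2, the blot should show a clear DpnI-resistant band with empty vector and a markedly weaker one with p53. With the mutant, the band should be about as strong as the uninhibited wild-type band, with or without p53. MboI input bands should be broadly similar throughout, and the control lacking E1 should show input but essentially no full-length DpnI-resistant DNA.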